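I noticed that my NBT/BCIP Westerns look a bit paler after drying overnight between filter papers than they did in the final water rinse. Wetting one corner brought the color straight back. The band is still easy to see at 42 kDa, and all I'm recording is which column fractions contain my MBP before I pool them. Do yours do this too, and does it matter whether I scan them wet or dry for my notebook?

That's normal for NBT/BCIP, and either scan is fine for choosing fractions. A dry membrane scatters more light, so the bands look paler even though the precipitate is still there, which is why wetting restored the color.

Since your 42 kDa band is easy to see, scan it dry and go ahead with pooling. If you ever want more contrast for faint fractions at the edges of the peak, rewet the whole membrane in water and scan it in a clear plastic sleeve with the bubbles smoothed out. Store it dry and in the dark afterward, as light can slowly fade it.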